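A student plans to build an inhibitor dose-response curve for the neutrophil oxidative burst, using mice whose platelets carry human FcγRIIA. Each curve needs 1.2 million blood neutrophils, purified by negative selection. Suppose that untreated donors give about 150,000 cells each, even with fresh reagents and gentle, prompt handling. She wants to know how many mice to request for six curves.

**1. Should she simply request 48 mice?**

Not yet, because yield per donor may be improvable. In this strain, depleting platelets before bleeding can give two to three times as many neutrophils per mL, although the evidence is thin. Selection may discard neutrophils with platelets attached, or depletion may raise circulating counts.

**2. What should she measure first?**

She should count Ly6G-positive cells, and the share carrying the platelet marker CD41, before and after one routine isolation. Recovery is neutrophils collected divided by neutrophils loaded. Poor recovery with few aggregates in the starting blood calls for troubleshooting the kit and handling. Common aggregates, given her shortage, justify a depletion pilot.

**3. How does the pilot settle the request?**

No best regimen is established, but she can start with about 2 µg/g of intravenous anti-GPIbα, several hours to a day before bleeding. She should confirm over 90% depletion using CD41 and watch for bleeding, shock or thrombosis. If yield exceeds that of isotype-treated donors while activation and the inhibitor response are unchanged, she should base her request on depleted donors.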